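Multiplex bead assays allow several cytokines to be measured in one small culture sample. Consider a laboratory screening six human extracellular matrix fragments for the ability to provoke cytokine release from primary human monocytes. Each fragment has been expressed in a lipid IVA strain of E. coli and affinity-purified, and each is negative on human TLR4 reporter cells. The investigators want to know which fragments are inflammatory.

The customary approach is to accept the TLR4 result and dose the monocytes directly. However, monocytes also sense other bacterial products, and carryover, probably lipoprotein, can make an inert fragment look inflammatory.

Polymyxin B resin can strongly reduce this carryover despite the absence of TLR4 activity. Dialyze each fragment into phosphate-buffered 150 mM NaCl, pH 7.4, adjust to 1 mg/ml and reserve some. Per milligram, add 200 µl of resin washed twice in endotoxin-free PBS. Rotate for 8 hours at room temperature, remove the resin, sterile-filter and requantify. These conditions are provisional, so check stability and recovery on a small portion first.

Compare treated and reserved material at equal concentrations on THP-1 NF-κB reporters supplemented with TLR4, MD2 and CD14. Unsupplemented cells may largely miss the contaminants, however well they detect synthetic lipopeptides. Aim for buffer-level signal at the screening dose, using fresh resin if needed. Because removal may be incomplete, confirm each hit with a fragment made in mammalian cells.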